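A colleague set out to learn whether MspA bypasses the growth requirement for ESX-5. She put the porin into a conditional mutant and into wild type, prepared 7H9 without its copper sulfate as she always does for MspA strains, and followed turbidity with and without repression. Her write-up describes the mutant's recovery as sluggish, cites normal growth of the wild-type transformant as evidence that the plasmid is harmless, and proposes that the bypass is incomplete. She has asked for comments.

Leave out the zinc as well, and rerun the curves before calling the bypass incomplete. Your medium still has about 3.5 µM zinc, enough by itself to inhibit an MspA-expressing conditional mutant. Wild type can carry the same porin without trouble, so it does not clear the medium. Look instead at the unrepressed mutant, and suspect metals if it starts later with porin than with empty vector.

Build the base from ingredients without copper, zinc, iron, albumin or Tween, adding 0.5% glycerol and 0.01% tyloxapol. Expect thinner cultures throughout, and avoid comparing them with your earlier curves. Standard iron is tolerated, so 40 mg/L ferric ammonium citrate is the first thing to return if they struggle. Use matching antibiotics and include single-metal add-backs at 7H9 levels, because this sensitivity is documented in just one M. tuberculosis strain on glycerol.

I would accept full rescue if the repressed porin strain tracks unrepressed controls, needs glycerol, remains depleted of the target protein and retains the lipid PDIM, while the repressed vector strain stays inhibited.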